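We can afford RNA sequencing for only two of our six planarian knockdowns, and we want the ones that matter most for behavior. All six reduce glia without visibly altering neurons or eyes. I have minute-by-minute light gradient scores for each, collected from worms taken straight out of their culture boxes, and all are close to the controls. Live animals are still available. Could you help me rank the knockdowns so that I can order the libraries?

Phototaxis scores from rested, glia-depleted worms can look nearly normal even when the animals would fail after sustained activity, so your present ranking could be mostly noise. Before ordering, assay every group before and immediately after 20 minutes of shaking at 50 to 100 rpm, with an LED lamp 25 to 30 centimeters away. Evidence for these settings is limited, so first verify that controls tolerate them. Scoring darker positions higher and retaining nonarrivals, calculate (knockdown after − knockdown before) − (control after − control before). Prioritize the two with the most negative values that hold across batches.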